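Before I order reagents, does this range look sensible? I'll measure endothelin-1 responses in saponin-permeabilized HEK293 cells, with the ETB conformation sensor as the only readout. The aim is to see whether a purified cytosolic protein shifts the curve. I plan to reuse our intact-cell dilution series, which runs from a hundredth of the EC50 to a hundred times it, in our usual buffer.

Yes, that range is sensible. Permeabilization lowers agonist potency at prostanoid receptors such as EP4, EP2 and TP. Experience with those differs among labs, so there you would compare ten times the intact-cell EC50 with a saturating dose in both preparations. But ETB is not a prostanoid receptor, and the EC50 at its conformation sensor carries over to permeabilized cells. Your series should therefore cover both ends of the curve. Order for your existing dilutions, and run them with and without the protein.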